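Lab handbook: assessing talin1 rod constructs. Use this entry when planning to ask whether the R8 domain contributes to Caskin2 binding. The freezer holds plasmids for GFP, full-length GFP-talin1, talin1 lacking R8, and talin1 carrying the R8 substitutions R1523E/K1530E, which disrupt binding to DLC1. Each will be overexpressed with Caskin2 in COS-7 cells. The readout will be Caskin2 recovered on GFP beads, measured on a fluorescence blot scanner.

Both R8 alterations sit within full-length talin, which has many similar domains and folds up on itself. In this COS-7 assay, the deletion increases Caskin2 recovery and the double substitution increases it slightly, yet R8 binds Caskin2 directly. Neither construct can exclude R8.

1. Run all four baits against normal Caskin2 and a mutant with L1183, F1190, L1197 and L1201 changed to alanine. This disables its talin-binding motif and reveals binding by other routes.
2. Check that Caskin2 inputs match, and express recovery per unit of captured bait, because extra bait can mimic stronger binding.
3. Read a corrected loss as a contribution from R8. If the Caskin2 mutant binds too, consider stickiness or another interface.
4. When motif-dependent binding stays or grows, compare fragments covering R8, other candidate regions and a predicted non-binder, because talin has additional regions that recover Caskin2.
5. Test purified, unmutated R8 against both purified Caskin2 versions, because lysate binding can be indirect. Record motif-dependent binding as a direct site.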